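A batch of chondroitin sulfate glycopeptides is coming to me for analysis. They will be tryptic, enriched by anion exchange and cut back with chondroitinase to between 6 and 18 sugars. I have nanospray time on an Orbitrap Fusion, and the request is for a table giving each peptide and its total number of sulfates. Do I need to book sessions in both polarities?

Positive mode alone is a workable start. What matters is which scan fills which column. Sulfates on such chains largely survive this source, then come off extensively in HCD, so fragments would give me low totals. I'll take peptide identities from HCD and totals from precursor masses, at 79.9568 Da per sulfate, deducting any phosphate.

I'll head that column "minimum" until I've checked our source by overlaying forms one sulfate apart. A minor or separately eluting lighter form clears the count, and anything else calls for a rerun with softer settings. I'm booking one polarity.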